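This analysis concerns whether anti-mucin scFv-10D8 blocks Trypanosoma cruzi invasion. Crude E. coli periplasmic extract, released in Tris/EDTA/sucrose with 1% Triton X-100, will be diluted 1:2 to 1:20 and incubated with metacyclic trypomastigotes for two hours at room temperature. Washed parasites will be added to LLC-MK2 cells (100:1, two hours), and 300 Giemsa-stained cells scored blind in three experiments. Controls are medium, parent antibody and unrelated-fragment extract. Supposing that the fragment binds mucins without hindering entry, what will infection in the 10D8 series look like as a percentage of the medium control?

A fragment that binds without hindering entry would, by itself, leave infection near 100% of the medium control. The parasites, however, are exposed to everything in the extract, and no step removes its detergent.

Diluting 1% Triton X-100 from 1:2 to 1:20 leaves 0.5% to 0.05%. Its critical micelle concentration is roughly 0.015%, so even the weakest dilution is about threefold above that, in the range used to permeabilize or dissolve cell membranes. The mucin coat of a trypomastigote does not protect its lipid bilayer from two hours of such exposure. Extract lipids and any serum protein could sequester some detergent, possibly sparing a few parasites at 1:20, but are unlikely to rescue the series. Washing protects the LLC-MK2 cells but cannot restore lysed parasites, and the 100:1 ratio offers little reserve when killing is nearly complete.

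Bacterial components such as endotoxin or proteases might also harm the parasites, as might EDTA or sucrose at the strongest concentrations. These would have to be rapidly lethal to rival the detergent, and are probably minor by comparison. The unrelated-fragment extract, if prepared identically, will reveal the shared toxicity, but it cannot serve as a useful baseline when both series are at the floor.

Infection in the 10D8 series should therefore be near 0% of the medium control throughout, with at most some recovery at 1:20, and the unrelated-fragment series should look the same. This would reflect parasite lysis and say nothing about blocking. The fragment should be purified, or released by detergent-free osmotic shock and exchanged into medium, since dialysis alone removes Triton poorly. A buffer-only control and a count of motile parasites after incubation would confirm the fix, after which a non-blocking fragment should give approximately 100%.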